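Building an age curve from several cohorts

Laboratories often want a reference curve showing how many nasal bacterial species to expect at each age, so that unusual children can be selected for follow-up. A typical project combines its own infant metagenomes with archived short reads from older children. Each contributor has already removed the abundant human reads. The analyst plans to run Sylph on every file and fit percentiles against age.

The curve is meaningful only if host removal is equivalent across cohorts. Bowtie2 in very-sensitive-local mode with unpaired mates can reduce richness to roughly a third, even in previously cleaned files. A difference between pipelines can therefore pass for childhood development. Similar abundance profiles offer no protection, since mainly rare species vanish, and neither does good recovery of simulated viruses.

Obtain the least processed reads available. Filter them against T2T-CHM13 once with default end-to-end settings and once with `--very-sensitive-local` and mates unpaired, keeping only intact pairs. Profile both sets identically and calculate 1 − (sensitive count / default count) for each child. Measure this directly, because the evidence for its size is narrow.

Fit the percentiles separately under each filter, and see whether the age trend and the flagged children agree. Discarded reads cannot be restored, so a cohort available only after sensitive filtering belongs only in the sensitive curve. Neither curve is established as the true count. Publish each with its filter settings, and apply it only to samples processed the same way.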